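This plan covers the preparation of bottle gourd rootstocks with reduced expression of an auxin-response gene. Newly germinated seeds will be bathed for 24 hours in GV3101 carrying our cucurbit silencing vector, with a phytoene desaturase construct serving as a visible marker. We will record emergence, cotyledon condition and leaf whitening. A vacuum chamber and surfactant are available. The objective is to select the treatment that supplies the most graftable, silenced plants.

The first factor evaluated will be inoculum concentration. Starting at the familiar leaf value of OD600 1.0 and then forcing in more bacteria assumes that delivery is limiting. During a day-long bath, however, that concentration can already be excessive and forfeit most of the attainable silenced plants.

The reference treatment will therefore be a plain soak at OD600 0.4. For each 50 mL bath, the millilitres of stock required equal 50 × 0.4 / stock OD600. Because support for this optimum is narrow, independently prepared baths at 0.2, 0.6, 0.8 and 1.0 will be compared with it, with every level replicated.

At about three weeks, we will calculate for each bath the number of living plants with intact cotyledons and whitened true leaves, divided by the starting seed count. Density-matched empty-vector plants will reveal any pallor caused by inoculation itself. The concentration with the highest mean will be adopted, subject to RT-qPCR confirmation of target knockdown in hypocotyls at grafting age. Vacuum and surfactant will be considered only if the best plain soak supplies too few plants.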